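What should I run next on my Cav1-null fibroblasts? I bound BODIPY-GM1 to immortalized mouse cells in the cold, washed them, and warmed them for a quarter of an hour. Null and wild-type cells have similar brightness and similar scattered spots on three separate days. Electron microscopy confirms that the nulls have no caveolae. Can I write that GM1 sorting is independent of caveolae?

Not yet, because you would expect that result even with a sorting defect. Caveolae bud slowly, with only around 5% of caveolin on endosomes, so your spots probably arrived mostly by other routes. The difference develops when cells face surplus lipid for hours. Simply extending your chase adds no lipid, so don't count on that.

Instead, incubate at 37 °C for 3 hours with 5 µM BODIPY-GM1 complexed to albumin, leaving it in the medium throughout. Wash and give the cells 1 hour in probe-free medium, with 20 nM LysoTracker Deep Red for the last part. Image them alive. For each cell, divide background-corrected BODIPY signal in LysoTracker-positive areas by the total.

Look for a Golgi-like pool in wild type that largely gives way to bright lysosomal spots in the nulls. Run your existing protocol alongside, since matching early results help exclude a labeling difference.

Results across labs are mixed, so confirm any effect in independent clones and ideally by restoring caveolin 1. Even then, it may not apply at normal lipid loads.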